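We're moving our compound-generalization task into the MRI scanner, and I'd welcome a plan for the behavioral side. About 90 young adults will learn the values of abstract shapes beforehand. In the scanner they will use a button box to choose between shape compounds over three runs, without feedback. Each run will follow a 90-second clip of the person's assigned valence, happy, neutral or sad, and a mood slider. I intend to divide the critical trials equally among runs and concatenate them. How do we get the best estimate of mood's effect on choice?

Keep the run labels when you concatenate, and estimate the effect for each run. Your runs are the blocks of this task, in which adults' mood ratings shift after every clip while the effect on their choices gets smaller. Expect a single estimate across three runs to miss roughly a third to a half of the initial effect. The slider will not reveal this, so judge persistence from the button presses.

1. Set group to 1 for happy, 0 for neutral and −1 for sad. Set run to 0, 1 and 2, so that the main group term refers to the opening run.

2. Fit a mixed-effects logistic regression to the critical choices, with group, run and group by run as predictors and with participant intercepts and run slopes. Read the group term as the initial effect and the interaction as its change per run.

3. Plot the groups' choice differences by run, with intervals. Expect the gap to narrow even while the slider differences hold.

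4. If you fit a computational model, multiply its mood term by λ^run and estimate λ. Compare it with the version that holds the effect constant. Decay costs one parameter per participant and improves the fit in this kind of task.

5. Consider the schedule before booking the scanner, since neither analysis stops the fading. The first change to try is placing most critical trials after the first clip. Its benefit is untested: it should help if mood's influence depends on early attention to novel stimuli, but would gain little if repeating choices settles people into a rule. Pilot it against the equal split outside the scanner, and turn to fresh shapes if it doesn't help.

Register the first-run effect as your primary behavioral estimate now, and run that two-schedule pilot next. Take the front-loaded version into the scanner if it gives the clearer group difference on critical trials.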